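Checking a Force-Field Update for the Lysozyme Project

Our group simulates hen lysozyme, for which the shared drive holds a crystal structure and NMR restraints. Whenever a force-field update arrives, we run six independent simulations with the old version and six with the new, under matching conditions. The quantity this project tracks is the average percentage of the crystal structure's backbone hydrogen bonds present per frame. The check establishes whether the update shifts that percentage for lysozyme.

Run-by-run testing misleads when the score is an NOE violation, which depends nonlinearly on the whole ensemble, or when one protein is used to rank force fields generally. This check concerns a plain average for lysozyme itself. Averaging equal-length runs gives exactly the value that merging their frames would, so use the ordinary comparison.

1. Analyze the same time window in all twelve runs, because unequal relaxation from the crystal structure could mimic a shift.
2. Apply one set of distance and angle cutoffs throughout, because hydrogen-bond counts depend on the definition.
3. Calculate one mean percentage per run. Neighboring frames are correlated, so the run is the independent observation.
4. Plot each time series, because a mean can conceal drift or partial unfolding.
5. Compare the two groups of six with Welch's t-test, which allows their variances to differ.
6. Record the shift in percentage points with its confidence interval, so that readers can judge whether it matters. Label it as a lysozyme result, since other proteins may respond differently.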